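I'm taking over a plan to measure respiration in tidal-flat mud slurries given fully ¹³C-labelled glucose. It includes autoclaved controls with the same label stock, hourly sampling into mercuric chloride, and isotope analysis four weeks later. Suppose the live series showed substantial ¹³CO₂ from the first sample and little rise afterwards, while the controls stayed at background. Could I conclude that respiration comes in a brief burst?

Labelled carbonate in the stock would be most people's first thought, but it would appear in the controls too.

I'm less comfortable treating the moment of sampling as the end of the reaction. A catalyst that outlasts the official finish keeps making product. The polymerase Dpo4 does this when a completed reaction is cooled for cleanup, building spare primers into dimers.

My catalysts would be surviving cells, and the earliest vials offer them the most glucose. Four weeks of feeding could lift the start of the curve and mimic a burst, while autoclaved controls would show nothing. Even heavy mercuric chloride dosing can fail in seagrass slurries, so I should suspect it in this mud.

I couldn't claim a burst unless glucose vanished equally early. I'll freeze 2 ml unpoisoned at −20 °C at each sampling, including zero, and measure the remaining labelled glucose. Time-zero excess ¹³C should be near zero. Any vial exceeding six times the glucose loss, beyond combined measurement error, I'll exclude and report.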